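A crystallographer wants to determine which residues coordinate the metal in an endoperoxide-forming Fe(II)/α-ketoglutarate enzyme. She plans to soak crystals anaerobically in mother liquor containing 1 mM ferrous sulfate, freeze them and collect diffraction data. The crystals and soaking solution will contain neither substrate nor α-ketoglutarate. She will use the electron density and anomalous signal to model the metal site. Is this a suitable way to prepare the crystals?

The answer follows from what produces the signal. Diffraction averages over all the molecules in a crystal, so the density at the metal position scales with the fraction of sites occupied. A partly filled site gives a weak metal peak and can blur the surrounding residues, which may sit differently in filled and empty copies.

For simple binding at equilibrium, that fraction is θ = [Fe]/(Kd + [Fe]), where [Fe] is the free Fe(II) concentration and Kd is the dissociation constant under the soaking conditions. Setting [Fe] equal to Kd fills half the sites, and raising it to nine times Kd fills nine tenths. Clear density therefore calls for excess iron.

Next, ask whether that excess can distort the answer. It can in a turnover assay: NvfI supplied with 100 µM Fe(II) gives an isomer of its natural endoperoxide with identical mass, and related enzymes conceivably do likewise. That error requires a product to be made and identified. These crystals have no substrate and no α-ketoglutarate, so no product can form, and the only question is how the protein holds its metal. The argument for more iron stands, and it leads to the ordinary procedure.

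1. Prepare fresh ferrous sulfate in degassed mother liquor under anaerobic conditions, to keep the iron from oxidising.

2. Soak crystals for a range of times, since filling the site must be balanced against loss of diffraction quality.

3. Transfer them to cryoprotectant containing the same iron concentration, so the metal does not wash out, and freeze them.

4. Collect data just above and below the iron absorption edge, near 7.1 keV. An anomalous peak that drops sharply below the edge identifies iron.

5. Refine the metal occupancy, compare its B factor with those of its ligands, and check the coordination distances.

She should go ahead with the 1 mM iron soak.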